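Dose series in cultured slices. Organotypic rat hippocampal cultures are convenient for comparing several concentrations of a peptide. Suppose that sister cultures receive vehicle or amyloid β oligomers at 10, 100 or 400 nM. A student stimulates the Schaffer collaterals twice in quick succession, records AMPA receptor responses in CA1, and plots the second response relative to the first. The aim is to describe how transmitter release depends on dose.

The paired-pulse ratio (PPR), calculated as mean second slope divided by mean first slope, normally falls as release probability rises. Under amyloid β, however, a point that matches vehicle cannot establish normal release. Oligomers may desensitize AMPA receptors before stimulation begins, leaving less desensitization for the first pulse to cause. This would push PPR upward and cancel the expected fall. The explanation awaits replication, and laboratories differ over whether desensitization lowers PPR in untreated tissue.

Build the dose curve primarily from pHluorin imaging or FM1-43 unloading, neither of which relies on postsynaptic receptors. Image every concentration, because release can rise around 10–20 nM yet fall around 400 nM, and your cultures may behave differently.

As a secondary test, equilibrate all groups in 100 µM cyclothiazide for at least 10 minutes to block desensitization. Record pairs at several intervals, including 25 and 50 ms, add oligomers or vehicle with the blocker still present, and repeat after 30 minutes. Cyclothiazide can itself alter release, so measure its effect against time-matched cultures lacking it. Where the optical and electrical curves conflict, favor the optical one.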